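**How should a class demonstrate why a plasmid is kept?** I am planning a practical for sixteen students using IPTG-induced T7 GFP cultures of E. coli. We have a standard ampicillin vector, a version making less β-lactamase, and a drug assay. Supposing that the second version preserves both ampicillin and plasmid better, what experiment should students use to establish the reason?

**Best answer:** A single swap will give them two striking results and an easy story joining them. But an alteration can reach its outcome by several routes. To learn whether one route matters, you have to close it and see whether the effect remains.

Students will say that surviving ampicillin suppresses plasmid-free cells, overlooking that carriers also have less marker to make. They could leave with good counts and the wrong mechanism, because in induced T7 cultures the advantage can persist undiminished without ampicillin. Lighter burden is the likelier explanation, although it hasn't been proved.

Build the practical around leaving the drug out. Give each pair one combination of vector, ampicillin or none, and IPTG or none. Plate at induction and three and six hours later, as well as overnight, when both cultures may be overrun. Use plain agar and a selective dose checked to kill only noncarriers, perhaps 20 µg/mL, and take the colony ratio as retention. Have the class calculate the new vector's advantage in each medium, and let them credit selection only if that advantage shrinks without ampicillin.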